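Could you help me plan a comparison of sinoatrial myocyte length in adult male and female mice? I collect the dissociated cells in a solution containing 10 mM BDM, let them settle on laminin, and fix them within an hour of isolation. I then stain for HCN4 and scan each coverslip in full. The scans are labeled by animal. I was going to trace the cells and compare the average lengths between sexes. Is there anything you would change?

Your plan is sound. BDM becomes a concern when these cells spend around 40 hours in culture. Over that period they shorten and round up as they would without it, while a few keep their original appearance. Such cultures call for 20 µM (S)-nitro-blebbistatin to retain length and spindle fraction, since ordinary blebbistatin near 6.5 µM retains length but loses a few spindles. Findings differ among labs, so anyone culturing that long should verify this across whole fields.

Your cells are fixed within an hour, so they never undergo that time in culture. Keep your solution and analyze the scans you have.

1. Code the files so that the person tracing does not know the animal's sex, and confirm the pixel calibration.
2. Write down the inclusion rules beforehand. For example, accept single, intact, elongated, HCN4-positive cells with both ends visible.
3. Select fields at random from each scan and measure every eligible cell. Keep a tally of exclusions, including cells rounded by dissociation.
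4. Draw a segmented line along the middle of each cell from tip to tip. A straight line would underestimate the length of curved cells.
5. Average the lengths within each mouse. Cells from one animal share both its biology and its digestion, so the number of mice is your sample size.
6. Compare the male and female animal means with Welch's t test, and give the difference with its 95% confidence interval.
7. Plot one point per mouse, with individual cells shown faintly behind if you wish.

As a rough check on the scale, fresh cells average around 90 µm. In your methods, state the inclusion rules and the time to fixation, and describe the result as the length of freshly isolated, fixed cells.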